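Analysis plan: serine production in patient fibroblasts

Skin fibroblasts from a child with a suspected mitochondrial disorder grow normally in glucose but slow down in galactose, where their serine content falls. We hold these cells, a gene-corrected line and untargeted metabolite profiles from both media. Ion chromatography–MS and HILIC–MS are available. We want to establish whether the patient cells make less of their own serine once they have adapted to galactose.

**Labeling.** Both lines will spend 72 hours in unlabeled galactose, with patient cells seeded more densely to match numbers at harvest. We will then add a small volume of concentrated [U-¹³C₆]glucose without changing the medium, and quench triplicate wells at 10 and 30 minutes. A pilot will identify the lowest dose that labels 3-phosphoglycerate (3-PG) well.

**Rationale.** The medium's own nutrients make weak tracers here, since galactose feeds glycolysis slowly and little glutamine carbon reaches 3-PG. Glucose arrives within minutes, an exposure that an established block can outlast.

**Readout.** Each labeled fraction will be M+3 over the sum of M+0 through M+3, after natural-abundance correction. Strong, matched 3-PG labeling with lower phosphoserine and serine labeling will indicate a block after 3-PG. If precursor labeling differs, we will divide product fractions by the 3-PG fraction as an approximate adjustment.

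**Limits.** This compares the handling of new glucose and does not give absolute flux on galactose. Because validation is sparse, we will also check unpulsed cultures for accumulated 3-PG and depleted products.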